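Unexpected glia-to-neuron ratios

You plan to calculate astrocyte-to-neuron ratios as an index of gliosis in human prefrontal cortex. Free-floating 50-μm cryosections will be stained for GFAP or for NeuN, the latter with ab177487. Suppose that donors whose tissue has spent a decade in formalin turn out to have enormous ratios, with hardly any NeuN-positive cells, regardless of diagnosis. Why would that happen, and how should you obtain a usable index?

The denominator collapses because ab177487 misses almost all neurons in this material from five years of fixation. GFAP staining can also rise. Cross-links might conceal the antibody's binding site, or the protein might be damaged, but neither explanation has been tested.

Restain with mouse ab104224 at 1:5,000 after citrate retrieval, which works through twenty years. Labs report differing outcomes, so compare both antibodies on your oldest and briefly fixed tissue. If ab104224 recovers more neurons, recalculate with it and compare ratios only across fixation-matched groups.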